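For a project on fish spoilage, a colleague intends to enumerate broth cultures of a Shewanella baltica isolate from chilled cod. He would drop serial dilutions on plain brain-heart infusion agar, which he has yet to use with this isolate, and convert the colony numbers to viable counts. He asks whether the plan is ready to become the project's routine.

Add one comparison first. On this agar, another fish bacterium, Edwardsiella ictaluri CIP 81.96, forms uncountable patches, and bovine liver catalase at 100 U/mL restores distinct colonies. That need not hold for Shewanella, but it would spoil his counts if it did.

He should spot a single dilution series on equally dried plates from one batch, with and without that supplement. He should incubate at his isolate's usual temperature, reading the next morning and at 48 hours. Matching counts of distinct colonies justify plain agar. Better separation or higher counts with catalase mean he should use it.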